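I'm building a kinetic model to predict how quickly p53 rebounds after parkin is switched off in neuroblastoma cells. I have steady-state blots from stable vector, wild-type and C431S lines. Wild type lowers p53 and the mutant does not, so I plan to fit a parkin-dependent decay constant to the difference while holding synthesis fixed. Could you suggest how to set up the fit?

First establish whether parkin belongs in the decay term. C431S can lose transcriptional repression as well as ligase activity, so your whole difference could come from synthesis. Steady-state abundance equals synthesis rate divided by the decay constant, and your blots cannot separate them.

1. Make a line expressing catalytically intact parkin with an N-terminal nuclear export signal (NES). Check redistribution by imaging and fractionation, and match wild-type abundance to it.

2. Quantify p53 mRNA throughout. This strategy is not widely validated, so confirm that export removes any repression.

3. Compute R = (vector − NES)/(vector − wild type) from normalized p53 bands. Near zero, with restored mRNA, suggests a synthesis term. Near or above one suggests a decay term, plus a synthesis term if wild type lowers mRNA. Intermediate values may mean both or incomplete export.

4. Fit decay from measured half-lives, which also guards against missing nuclear degradation, and constrain synthesis with the mRNA data.

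Never use R to apportion the two terms, because the tag and cytoplasmic enrichment can both change degradation.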